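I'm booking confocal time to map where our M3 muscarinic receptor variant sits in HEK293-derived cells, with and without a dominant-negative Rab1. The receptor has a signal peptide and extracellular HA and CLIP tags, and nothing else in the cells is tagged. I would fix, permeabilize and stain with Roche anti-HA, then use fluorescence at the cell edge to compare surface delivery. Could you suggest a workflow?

Pair the staining with a surface measurement that doesn't involve HA. On denaturing blots of this receptor from HEK293-derived cells, your antibody misses the mature, N-glycosylated majority and detects just a weaker, faster species. If it is equally selective in fixed cells, your images would understate delivery and make the receptor look trapped inside.

1. Plate matched cultures for both Rab1 conditions, along with cells lacking the receptor.
2. Stain one set with anti-HA as planned, and subtract the edge signal of the receptor-free cells.
3. Label another set, alive and intact, with 10 nM CLIP-Lumi4Tb. Wash, read the terbium signal on a time-resolved plate reader, subtract the receptor-free background and correct for cell number. This gives relative surface levels.
4. Compare the two readouts. Look for clear edge staining wherever CLIP shows surface receptor, and for a similar fold change with Rab1.

The scientist wrote back, "Could I just stain with the anti-SNAP antiserum that recognizes CLIP? Would that be certain to work?"

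"No," the expert answered. "It sees both forms on blots, but a blot doesn't establish how either antibody behaves after fixation. Base your delivery figures on intact-cell CLIP labeling, and use the HA images only if they agree."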